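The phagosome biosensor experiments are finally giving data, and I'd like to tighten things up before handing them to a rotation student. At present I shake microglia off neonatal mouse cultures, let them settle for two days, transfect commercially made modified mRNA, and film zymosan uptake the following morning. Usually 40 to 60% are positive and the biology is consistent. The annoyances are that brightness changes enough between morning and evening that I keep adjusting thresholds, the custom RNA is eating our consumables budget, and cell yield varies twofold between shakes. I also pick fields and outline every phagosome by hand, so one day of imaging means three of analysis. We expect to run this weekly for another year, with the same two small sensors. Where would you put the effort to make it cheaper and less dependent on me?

I'd automate the analysis first, then cut delivery costs with AAV-DJ or in-house RNA. Your transfection works, so keep it until a replacement matches it.

- For analysis, use labeled zymosan and segment it with Cellpose or ilastik, then track with TrackMate. Measure a ring around each particle relative to that cell's cytoplasm after background subtraction, which should remove most threshold adjustments. Validate against your hand outlines and image a fixed grid of fields.
- Price each sensor in single-stranded AAV-DJ with a CBh promoter, since one prep could last the year. In serum-grown neonatal microglia, 50,000 genomes per cell can give low, even expression in two days. Results vary between labs, so first check percentage positive, brightness, zymosan uptake and inflammatory genes in a pilot.
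- If you stay with RNA, a year of weekly runs should justify a T7 kit. Use N1-methylpseudouridine, co-transcriptional capping and a template-encoded poly(A) tail, then remove double-stranded RNA with cellulose. Freeze single-use aliquots at −80°C and compare with your commercial stock. If nobody nearby makes RNA, price one bulk order instead.
- Brightness probably drifts as mRNA expression rises and falls, so stagger transfections to image each dish at the same interval, with fixed settings.
- For yield, standardize seeding density and shake day, plate a fixed number, and size experiments for a poor shake.

Stable lentiviral lines of each sensor in BV-2 or ER-Hoxb8 cells would eliminate both RNA and shakes. They are worthwhile if your question concerns general phagosome biology and you confirm key results in primary microglia.

Before handing over, have the student run one experiment from your written protocol alone, and add whatever they have to ask.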